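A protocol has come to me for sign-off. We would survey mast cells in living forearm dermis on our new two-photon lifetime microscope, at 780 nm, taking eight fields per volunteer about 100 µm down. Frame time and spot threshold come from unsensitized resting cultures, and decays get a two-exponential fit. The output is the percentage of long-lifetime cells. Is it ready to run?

I notice that a cutoff borrowed from convenient specimens will eliminate candidates before anyone examines them. If one kind of candidate is naturally feeble, that kind bears most of the losses. Small suppressor cells from mouse tumours pose this problem for electrophysiologists: their proton currents are so slight that criteria suited to robust cells would probably exclude many sound recordings.

Our protocol assumes that long-lifetime cells stay as easy to see as they are in culture. Yet in living dermis at 760 nm the ranking flips, and short-lifetime cells are about 2.5 times brighter. If that carries over, our percentage could come out too low. The flip is unexplained and documented on just one instrument, so at 780 nm on ours it remains a suspicion.

I'll hold approval for a pilot in skin, measuring both lifetime groups at matched depths and deliberately including faint, round cells in collagen gaps. Exposure and threshold will follow the dimmer group. At fixed, safe power, I'll scale frame time by required photons over that group's pilot photons, provisionally allowing triple the bright group's time. We'll also revisit fields with longer frames and a lower threshold, and I'll sign when doing so no longer raises the long-lifetime percentage.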